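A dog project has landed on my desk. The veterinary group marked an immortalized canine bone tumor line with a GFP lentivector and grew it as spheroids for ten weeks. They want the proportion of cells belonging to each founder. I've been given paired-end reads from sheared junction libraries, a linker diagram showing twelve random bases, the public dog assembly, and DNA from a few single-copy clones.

One founder means one flanking sequence, repeated in all its reads. Wherever this tumor line departs from the public assembly, a 95% identity rule could therefore delete a whole founder and leave a believable table.

So I'll save the random bases as molecular tags, then run BWA-MEM with no whole-read identity filter. I want the first three genomic bases exact, at least 60 bases aligned, and high mapping quality in repeats. Ambiguous hits get their own table, and positions within about seven bases get merged.

My estimate will be a site's distinct tags over the total for all sites. I'd expect shear lengths to shortchange any large founder, corrected or not, because different molecules start sharing lengths. Raw reads make a useful cross-check.

Evidence for these failures is limited, and I don't know how this line behaves. Each control clone should give one major site. I'll also request dilutions of one into polyclonal DNA, including 50% and 75%, choose the settings with the lowest mean squared error, and keep them fixed.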